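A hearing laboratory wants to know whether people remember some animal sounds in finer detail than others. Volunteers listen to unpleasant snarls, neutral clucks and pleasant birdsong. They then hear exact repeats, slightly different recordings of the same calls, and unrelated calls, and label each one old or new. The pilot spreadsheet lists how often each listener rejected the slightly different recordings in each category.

Each answer arises in two stages. In a simple model, an altered recording (a lure) brings its original to mind with probability r, and the listener then detects the change with probability d. Both detection and failed retrieval lead to "new":

P(new | lure) = rd + (1 − r).

If exact repeats (targets) cue retrieval with probability t, subtracting their miss rate leaves rd + (t − r). A category whose lures are poor reminders therefore still earns undeserved credit, which can reverse the ranking. Isolating rd takes another response.

1. Offer "old" for identical sounds, "similar" for sounds resembling a studied one, and "new" for entirely new sounds. Script the instructions, since interpretations of "similar" vary.
2. Include unrelated calls (foils) in every category to estimate g, the rate of saying "similar" without retrieval.
3. Calculate P(similar | lure) − P(similar | foil) for each listener and category. In the model, this equals rd + (1 − r)g − g, or nearly rd when g is small. Compare categories on this score by repeated-measures analysis.
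4. Calculate recognition separately as P(old | target) − P(old | foil).
5. Report P(new | lure) − P(new | target) for comparison only, expecting smaller values than in the pilot.
6. Inspect all response proportions. Surplus "old" answers to lures suggest confusion, surplus "new" answers suggest failed retrieval, and frequent "similar" answers to targets suggest uncertainty.
7. Obtain independent arousal and valence ratings for all clips, including foils. Within each valence, compare high- and low-arousal halves matched on valence, because snarls may simply be more arousing.

Support for this approach comes from young adults tested immediately on pictures, so pilot it with sounds and check that lures attract more "similar" answers than targets or foils do. The score describes behavior and does not directly measure neural pattern separation.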